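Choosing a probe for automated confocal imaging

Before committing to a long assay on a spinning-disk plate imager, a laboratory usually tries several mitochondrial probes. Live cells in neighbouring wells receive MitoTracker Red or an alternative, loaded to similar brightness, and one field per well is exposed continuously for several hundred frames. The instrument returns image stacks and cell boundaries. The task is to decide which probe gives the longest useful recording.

Most people begin by plotting the software's mean intensity per cell. That readout rewards a probe for fluorescing anywhere. As illumination harms mitochondria, some probes migrate to the endoplasmic reticulum (ER), keeping the cell bright or briefly making it brighter. Background correction cannot remove this contribution, and the order of merit may change.

The essential remedy is to segment mitochondria anew at every time point, since they move and dim. Apply one automatic threshold rule to lightly smoothed copies from all wells. Inspect early, middle and late masks, ending the analysis where they admit ER or miss faint mitochondria.

On the untouched images, obtain background-subtracted means for the mask, the entire cell and the cytoplasm beyond a slightly enlarged mask. Divide the first two by their starting values and graph them together. Judge probes by when the mitochondrial curve reaches 0.8 and where it finishes.

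Report the cytoplasm-to-mitochondria ratio separately, because an increase suggests escape. Record swelling too, although confocal resolution can hide modest widening. These segmentation choices are working conventions, so verify that small threshold adjustments preserve the ranking.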